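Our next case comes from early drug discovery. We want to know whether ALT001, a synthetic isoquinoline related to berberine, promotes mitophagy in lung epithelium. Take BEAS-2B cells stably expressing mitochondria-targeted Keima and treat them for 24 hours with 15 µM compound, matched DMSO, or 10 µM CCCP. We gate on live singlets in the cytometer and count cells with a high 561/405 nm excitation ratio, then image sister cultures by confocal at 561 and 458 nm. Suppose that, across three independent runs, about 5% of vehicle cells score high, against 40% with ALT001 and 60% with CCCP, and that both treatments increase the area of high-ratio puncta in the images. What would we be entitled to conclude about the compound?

If the conclusion that ALT001 promotes mitophagy were wrong despite well-behaved DMSO and CCCP controls, the fault would most plausibly lie in something the compound does to the readout itself.

One possibility is acidification without lysosomal delivery, since Keima senses only pH. Depolarisation can lower the matrix from about pH 8 towards the cytosolic value near 7.2. However, Keima's transition is centred near pH 6.5, so this gives a modest shift compared with arrival in a lysosome at pH 4.5 to 5. It could nudge cells across a tight gate, but would appear throughout the mitochondrial network. Producing discrete, strongly shifted puncta would require individual mitochondria to become much more acidic than the surrounding cytosol, for which there is no likely mechanism. The images therefore weigh heavily against this explanation.

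Another possibility is fluorescence from the compound, since berberine relatives can fluoresce and accumulate in organelles. To mimic the result, ALT001 would need to give substantial red emission under 561 nm excitation. Berberine-like chromophores absorb mainly in the ultraviolet and blue, so any contribution should enter the 405 or 458 nm denominator and lower the ratio. Treated cells lacking Keima would check this cheaply, but a false positive is unlikely.

A third possibility is that basal mitophagy products accumulate because lysosomal clearance slows. Keima already resists lysosomal proteases, however, and the usual way that drugs impair lysosomes, by raising their pH, would suppress the signal. This is a poor explanation for an eightfold rise in positive cells.

The reasonable conclusion is that ALT001 at 15 µM for 24 hours promotes mitophagy in BEAS-2B cells, measured as increased delivery of mitochondrial material to acidic lysosomes. The percentages count cells crossing a threshold, so they give neither the fraction of mitochondria removed nor potency relative to CCCP. The pathway involved, whether mitochondrial damage triggers it, and its occurrence in primary lung epithelium remain open.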